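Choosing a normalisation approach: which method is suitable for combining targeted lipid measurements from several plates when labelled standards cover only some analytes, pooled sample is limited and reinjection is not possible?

I'd use internal standard ratios followed by a per-lipid, per-plate median correction. Whether that correction comes from pooled QCs or study samples depends on how the plates were filled.

First, divide each analyte by its own labelled standard where available, or one from the same class with similar retention. For uncovered classes, accept a surrogate only if it improves precision, and otherwise keep the raw area. Treat those results as relative abundances.

Even a lipid's ratio to its own labelled standard can drift over several days, so check covered analytes too, particularly sphingolipids. If calibration curves were run with each plate, plot their slopes against injection time. Where they move, quantify samples and QCs against the nearest acceptable curve on the same instrument, since a single or pooled curve leaves the trend in. This uses no extra pool, and the QCs will show whether it helped. Then log2 transform and correct any remaining plate differences.

If samples were randomised and each plate holds roughly thirty or more, subtract each lipid's plate median and add back its overall median, using the study samples. This is usually steadier than relying on one or two QCs, and leaves the pool as an independent check.

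If groups are unevenly spread, sample medians would remove real biology. Use pooled QC medians instead, provided you have at least three, preferably five, QCs from the same pool per plate. With fewer, fit a model containing both plate and biological group to the standard-normalised values. ComBat is useful for small plates because it borrows information across lipids, but it can exaggerate significance in unbalanced designs. If plate and group coincide completely, only shared QCs or calibrators can link them, and the comparison remains tentative.

LOESS drift correction is worthwhile only with visible drift and QCs about every ten injections, including both ends. SERRF needs more QCs than you are likely to have. I'd avoid total signal and quantile normalisation, since a few abundant lipids or a real class-wide shift can distort a targeted panel.

Judge the result using QCs or duplicates that weren't used for fitting. Aim for CVs below 20%, flag lipids above 30%, and check that plate clustering shrinks on PCA. Don't replace nondetects with zeros before correction, because differing detection limits can create false effects. Finally, keep plate as a covariate in your analysis and check that the main findings survive leaving out each plate in turn.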